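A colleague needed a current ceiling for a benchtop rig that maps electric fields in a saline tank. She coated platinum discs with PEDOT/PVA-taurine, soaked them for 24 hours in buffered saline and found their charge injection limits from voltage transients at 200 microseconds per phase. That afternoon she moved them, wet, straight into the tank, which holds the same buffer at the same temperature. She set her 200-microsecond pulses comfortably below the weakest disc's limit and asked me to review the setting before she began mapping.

Most people would start by converting the freshly measured limit into a current, as she did, and here that is correct.

A fresh value becomes doubtful when this coating is subsequently dried and sterilised with ethylene oxide, as happens before implantation. That processing tends to reduce the injection limit, sometimes with no early change in charge storage capacity, and calls for a new pulse measurement after rehydration. Her discs went directly from the test cell to the tank and stayed wet. The buffer, temperature and phase width also match, so she measured them in the condition in which they will work.

I therefore reviewed only the ordinary calculation. She had removed the access voltage from the voltage at the end of the cathodic phase and located the current giving −0.6 V against Ag/AgCl. Her ceiling followed from maximum current = injection limit × geometric area / phase width, using the weakest disc and leaving a margin.

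I approved the setting as it stood and told her to start mapping.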